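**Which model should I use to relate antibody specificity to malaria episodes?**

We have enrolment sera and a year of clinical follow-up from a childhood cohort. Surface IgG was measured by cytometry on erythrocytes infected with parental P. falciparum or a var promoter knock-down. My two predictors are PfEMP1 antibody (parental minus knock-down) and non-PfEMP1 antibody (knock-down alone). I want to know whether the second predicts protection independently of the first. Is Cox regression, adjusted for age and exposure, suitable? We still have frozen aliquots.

**Best answer**

Each of your readings is the sum of IgG bound to everything displayed on the infected cell. A var knock-down reduces PfEMP1 display but apparently does not abolish it, and around half of the binding that remains may still be to PfEMP1. Your second predictor could therefore look protective because of PfEMP1 antibodies. Cox regression is reasonable, but first you need a cleaner measurement.

If you can get a matched SBP1 knockout, which fails to traffic PfEMP1 to the surface, use it untreated as the baseline. Otherwise, proceed as follows.

1. Try 0, 5 and 10 µg/mL TPCK-treated trypsin with a few reactive sera, looking for both lines to level off at a similar floor. Selectivity depends on dose. About 10 µg/mL generally removes PfEMP1, whereas RIFINs reportedly survive this but are cleaved at 1 mg/mL.
2. Divide stage-matched pigmented trophozoite cultures of each line in two. Give the intact cells either PBS or your chosen dose in PBS for 15 minutes at 37 °C, then add trypsin inhibitor and wash.
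3. Stain all four preparations together with cohort and malaria-naive sera at 1:10.
4. Take infected minus uninfected geometric mean fluorescence. Identify responders as those above the naive mean plus three standard deviations on mock parental cells, then remove each preparation's naive mean.
5. Label mock parental P, mock knock-down K, and digested knock-down (or knockout) T.

**Use P − T and T as your predictors.** Calculate the shares, (P − T)/P and T/P, only for responders, and show (P − K)/P as a conservative PfEMP1 share.

The residual PfEMP1 is inferred, and the correction has had little validation. Blot for RIFIN and STEVOR, with high-dose trypsin as a cleavage control and an intracellular protein to show that cells stayed intact. Resistant variants, such as some VAR2CSA types, defeat the digestion, and either baseline might lose other antigens. Any protection linked to T belongs to a pool of targets and cannot be credited specifically to RIFIN.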